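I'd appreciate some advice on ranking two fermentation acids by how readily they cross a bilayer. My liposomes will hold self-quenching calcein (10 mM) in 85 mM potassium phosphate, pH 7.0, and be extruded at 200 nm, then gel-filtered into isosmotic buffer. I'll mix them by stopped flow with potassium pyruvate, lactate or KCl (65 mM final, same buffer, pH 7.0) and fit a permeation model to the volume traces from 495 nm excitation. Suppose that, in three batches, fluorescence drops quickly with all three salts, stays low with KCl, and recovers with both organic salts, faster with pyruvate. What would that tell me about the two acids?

Your KCl trace shows that the vesicles shrink and then hold both their dye and the salt gradient, so recovery with the organic salts points to solute entry. KCl does not match them in internal pH, though. Neutral acid enters and dissociates, lowering the interior to roughly pH 6.6, and any direct response of calcein to that will not cancel against the control.

To reverse your ranking, that response would have to create the recovery or affect the two acids very differently. Calcein is only modestly pH sensitive over this range, and acidification tends to dim it, opposing the rise you see. Both acids also dissociate almost completely inside, so a given uptake causes the same pH change and the same swelling. The effect could distort amplitudes and fitted values, particularly since reswelling will be only partial, but it should preserve the order.

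The other unmatched quantity is the concentration of the permeating species. With pKa values of about 2.5 for pyruvic acid and 3.9 for lactic acid, 65 mM salt at pH 7.0 provides roughly 2 µM and 50 µM neutral acid, respectively. Recovery rates therefore aren't proportional to permeability coefficients. This difference favours lactate, however, so correcting for it strengthens your ranking. Pyruvate's hydration equilibrium makes its coefficient an effective value for the neutral forms together.

I would read the result as showing that both acids permeate, and that pyruvic acid crosses this bilayer more readily than lactic acid. Pyruvate loads faster despite having roughly twentyfold less neutral acid available, so its permeability coefficient should be higher by roughly twenty times the ratio of the recovery rates. Include both pKa values and the internal phosphate buffering in your fit, and treat the order as firmer than the absolute coefficients.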